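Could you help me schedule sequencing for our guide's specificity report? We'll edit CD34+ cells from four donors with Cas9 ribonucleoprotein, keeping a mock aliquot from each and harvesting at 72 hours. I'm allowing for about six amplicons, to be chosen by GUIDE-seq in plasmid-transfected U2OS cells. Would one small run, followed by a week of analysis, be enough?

Inherited variants masquerading as edits would be the usual concern, but your paired mocks cover that.

Your schedule, though, is sized from a search in a stand-in. When conditions change, the likeliest trouble spots can change too, and repeating measurements won't recover those never nominated. All six U2OS sites could be negative in all four donors while others are edited, possibly because chromatin, repair and delivery differ. Your report would then be too reassuring.

Book for dozens of amplicons, because the claim requires predicted sites alongside the GUIDE-seq hits, all deep-sequenced in CD34+ cells. Run COSMID now, allowing up to three mismatches in the 19 PAM-proximal bases, and order primers for those sites whatever U2OS shows. If the combined list reaches sixty, your eight samples make 480 amplicons, so bank DNA accordingly. Then reserve a second run for retesting any edited sites with high-fidelity Cas9.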